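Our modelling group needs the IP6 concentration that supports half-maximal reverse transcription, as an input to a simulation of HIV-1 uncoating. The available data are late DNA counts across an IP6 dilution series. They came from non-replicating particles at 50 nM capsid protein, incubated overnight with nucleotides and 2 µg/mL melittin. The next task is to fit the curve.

Approximate late DNA as L = N × A × S, where N counts particles, A is the fraction admitting nucleotides, and S is the fraction of those completing synthesis. Below about 2.5 µg/mL melittin, A can be substantial while S stays high without IP6, conceivably through membrane protection. Yield then looks healthy although the IP6 curve is flattened.

Dividing cancels N and A: R = L(+IP6)/L(−IP6) = S(+IP6)/S(−IP6).

Because that threshold is poorly established, measure R across 1–20 µg/mL, including 10. Repeat the IP6 series where R plateaus high and supplemented yield remains strong, then fit.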